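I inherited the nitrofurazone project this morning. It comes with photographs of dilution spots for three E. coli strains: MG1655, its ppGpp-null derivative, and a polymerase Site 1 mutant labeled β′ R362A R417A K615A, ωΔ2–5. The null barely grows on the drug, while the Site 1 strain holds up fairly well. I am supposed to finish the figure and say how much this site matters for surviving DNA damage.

My first impulse is to write "minor contribution," but what did those substitutions actually remove? In the elongation complex, they mostly affect phosphate contacts. I619 can still pack against guanine, and D622 and Q623 can still read its pairing edge. This polymerase might still bind ppGpp, although I would have to measure that.

I need β′ K615A I619A D622A Q623A, with ω left alone. That removes base recognition plus one backbone contact, and it should bring sensitivity close to the null's.

Binding comes before interpretation. I'll assemble elongation complexes from wild type and both mutants, titrate them against 0.1 µM radiolabeled ppGpp, and spot onto nitrocellulose. I'll fit fraction bound = Bmax × C/(Kd + C), with C as complex concentration. Wild-type Kd should be around 17 µM, only approximately, since complexes can precipitate above 12.5 µM. The pocket mutant should bind too weakly to fit.

Then I'll replate across doses, including the new allele in the null background. Extra sensitivity there would warn me that the altered polymerase causes trouble independently of ppGpp.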